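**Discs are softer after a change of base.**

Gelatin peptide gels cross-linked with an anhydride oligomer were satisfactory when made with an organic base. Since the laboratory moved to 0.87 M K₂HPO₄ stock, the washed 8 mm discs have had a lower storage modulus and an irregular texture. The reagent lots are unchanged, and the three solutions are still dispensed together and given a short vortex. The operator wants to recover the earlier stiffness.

The likely cause is that cross-linking begins around the white precipitate formed where concentrated phosphate meets peptide. A short vortex does not remove it in time.

Blend the phosphate into the peptide alone for 30 s or longer, stopping only when no haze remains. Add the oligomer afterwards, vortex for 5 s and cast at once. Keep the whole phosphate dose, because it keeps the amines reactive. Avoid adding it last, which would make dissolution compete with cross-linking. Support for this fix is limited, so verify recovery against an organic-base disc.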